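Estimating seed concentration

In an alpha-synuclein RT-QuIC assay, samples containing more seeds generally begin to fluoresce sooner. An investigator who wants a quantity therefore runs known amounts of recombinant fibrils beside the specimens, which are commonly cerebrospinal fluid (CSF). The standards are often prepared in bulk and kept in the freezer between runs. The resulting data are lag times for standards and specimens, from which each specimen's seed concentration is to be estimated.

Whether this calibration holds depends jointly on diluent and freezing history. In water, one freeze-thaw cycle can markedly accelerate standards, chiefly dilute ones, and five do more, causing unknowns to be underestimated. Standards in CSF show no evident change. Evidence is limited, so test cycled against fresh series locally.

Store stock concentrated in single-use portions, and prepare standards freshly, using seed-negative CSF for CSF specimens. This fluid can itself stimulate or inhibit seeding, with laboratories differing. Measure its influence by spiking several donors' CSF and water equally, and regard between-donor quantities as approximate.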